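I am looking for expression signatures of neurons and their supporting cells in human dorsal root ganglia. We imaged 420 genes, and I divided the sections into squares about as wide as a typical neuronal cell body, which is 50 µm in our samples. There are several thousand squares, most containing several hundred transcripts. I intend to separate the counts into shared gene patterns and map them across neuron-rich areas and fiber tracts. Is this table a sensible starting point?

Yes, use the table you have. Matching squares to cells goes wrong with panels like yours when it means widths near 10 µm. Those squares catch so few molecules that independent component analysis may treat separate genes as separate sources. Your neurons led you to 50 µm squares holding hundreds of transcripts, which gives related genes room to vary together and is fine enough for the regions you want to map.

Carry on with the standard analysis. Discard any squares with under five transcripts, apply sctransform with every gene retained, and ask FastICA for roughly 100 components. Set each sign so that the most extreme weight is positive, and keep components with kurtosis greater than 3. Label them from their maps and from genes whose loadings lie three or more standard deviations from the component mean. Consolidate repeats and drop artifacts before clustering.

Satellite glia will share squares with the neurons they wrap, so look for their markers in the components. The clusters will mostly describe local mixtures of cells.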